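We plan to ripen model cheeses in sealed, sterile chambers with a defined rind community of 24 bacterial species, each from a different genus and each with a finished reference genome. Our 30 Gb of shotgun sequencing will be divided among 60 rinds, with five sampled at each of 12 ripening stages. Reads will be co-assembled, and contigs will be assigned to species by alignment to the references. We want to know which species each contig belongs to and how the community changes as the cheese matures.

Sample number would need special attention if contigs were grouped by their coverage across rinds. In simulated communities, CONCOCT, MaxBin and MetaBAT become less accurate when a fixed total of reads is divided among more, shallower samples. Findings vary between labs, so a project relying on those programs should simulate its allocation first.

Here, every species has a reference genome, and a contig is assigned by its sequence. The co-assembly receives 30 Gb whether that comes from 10 rinds or 60, and alignment makes no use of depth in any one rind. The analysis will therefore follow the standard steps.

1. We will trim adapters and low-quality bases, remove reads from the milk animal's genome, and retain each read's sample label.
2. We will co-assemble the reads from all rinds.
3. We will align the contigs to the 24 references and assign each to its best match, requiring at least 95% identity over 80% of its length. Contigs that match two species about equally will stay unassigned, and those matching none will be screened as possible contaminants.
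4. We will map each rind's reads to the references and count those that map uniquely.
5. We will divide each species' count by its genome length, then divide by the sum of these values within the rind to obtain relative abundance.
6. We will report the mean and spread of the five rinds at each stage, flagging estimates that rest on very few reads.

Cutting the number of rinds would sacrifice stages or replicates without making any contig easier to identify. We will sequence all 60 and classify by alignment as planned.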